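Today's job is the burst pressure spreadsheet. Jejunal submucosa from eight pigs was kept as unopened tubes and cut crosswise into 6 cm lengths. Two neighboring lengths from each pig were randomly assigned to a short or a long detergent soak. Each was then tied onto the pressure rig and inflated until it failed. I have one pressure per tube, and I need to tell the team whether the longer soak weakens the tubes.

Most people would begin with a paired t-test, and I see no reason to depart from it. Pairing misleads with this tissue when lengthwise strips give one treatment the smooth region and the other the wrinkled region. These specimens kept their full circumference, so both soaks received both regions, and my question concerns the whole tube.

I will subtract short-soak pressure from long-soak pressure for each pig and report the mean of the eight differences with its 95% confidence interval. An interval wholly below zero would indicate weakening.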